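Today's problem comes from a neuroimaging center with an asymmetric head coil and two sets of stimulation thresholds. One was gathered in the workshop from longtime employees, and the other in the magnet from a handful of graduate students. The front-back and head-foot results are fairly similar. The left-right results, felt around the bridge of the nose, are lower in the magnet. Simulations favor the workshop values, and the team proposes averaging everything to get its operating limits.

What would that average describe? It would blend different ages and possibly different head positions, on the axis most sensitive to both. Facial thresholds rise with age, and they can rise roughly 20 mT/m for every centimeter the head sits footward. The low readings may well be right, whatever the simulations and the other axes say.

So extend the left-right measurements in the magnet to 20–30 people representative of future participants. Use the actual RF coil at its deepest practical placement, and image the glabella to establish its distance from isocenter. Find first sensation over several rise times, then again 2 and 4 cm out. You need your own slope, because mine describes just one coil.

Now model all responses, including those of people who felt nothing, with logistic regression on amplitude, rise time, age, and position. Compare the datasets at equal age and nominal position, and divide the remaining gap by your slope. If 30 mT/m remained, a mere centimeter and a half could explain it, though that would not prove the cause. Set the limits for young, fully inserted participants.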